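Anyone counting protrusions on fixed fly clock neurons could conclude that these cells make very few. Living terminals carry many, but fixation erases them, probably because it fails to secure such thin membranes. The branching pattern still looks excellent. A well-preserved feature therefore cannot vouch for the structures attached to it.

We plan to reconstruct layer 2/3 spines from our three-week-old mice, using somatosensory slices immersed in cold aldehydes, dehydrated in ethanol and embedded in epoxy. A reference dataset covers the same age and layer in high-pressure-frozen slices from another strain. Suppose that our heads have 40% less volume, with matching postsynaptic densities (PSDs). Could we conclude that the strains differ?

This comparison assumes that size survives two different preparations equally well. Chemical processing can contract watery material while firmer structures hold their shape. Matching PSDs offer the same false comfort as the fly's intact branches, because heads in immersion-fixed slices can lose about 45% of their volume with no PSD change. Processing could thus explain the entire supposed strain difference.

Shrunken heads, unlike erased protrusions, can be corrected numerically. Not every lab finds this shrinkage, so establish it locally:

1. Split tissue from the same mice between our protocol and prompt high-pressure freezing with freeze-substitution.
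2. Measure head area and curved PSD length in about 300 random profiles per condition.
3. Calibrate the two structures separately, starting from ×1.22 for head diameter, ×1.49 for head area, ×1.81 for head volume and ×1 for PSDs.
4. Confirm that the rescaled head distribution overlaps the frozen one throughout its range before comparing strains.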